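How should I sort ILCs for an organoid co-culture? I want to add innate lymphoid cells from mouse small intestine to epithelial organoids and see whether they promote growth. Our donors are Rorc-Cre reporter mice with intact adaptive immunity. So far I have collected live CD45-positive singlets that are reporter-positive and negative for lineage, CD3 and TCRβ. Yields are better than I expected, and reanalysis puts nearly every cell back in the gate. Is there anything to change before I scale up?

Yes, add CD5 on its own fluorophore and collect only the negative cells. Reanalysis shows that the sorter obeyed your gate, but it cannot establish what the cells are. Your reporter also marks αβ T cells, and activated ones can shed enough surface CD3 and TCRβ to pass as ILCs while remaining CD5-high. T cells are so abundant that they can form roughly 40–80% of this gate, and their cytokines could drive your organoid response.

That estimate comes from limited work in other tissues, and small intestine is untested, so check your own material. Plot CD5 inside your present gate, placing the cutoff with a fluorescence-minus-one control and the donor's T cells. If the positive fraction is f, your real yield is about the old yield × (1 − f).

On the first run, collect both fractions for Trac and Trdc quantitative PCR alongside αβ T cells, γδ T cells and non-T cells. Strong Trac in the CD5-positive fraction supports αβ T cell identity, without proving rearrangement. Include the CD5 plot when you publish the co-cultures.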